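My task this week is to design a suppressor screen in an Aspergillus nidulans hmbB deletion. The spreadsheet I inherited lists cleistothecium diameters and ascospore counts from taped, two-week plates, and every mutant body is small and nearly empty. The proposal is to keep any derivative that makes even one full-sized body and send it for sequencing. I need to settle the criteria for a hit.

One large body need not mean suppression, because the deletion itself can make them. Tape hides that ability, as do unsealed plates of ordinary depth. I first need a baseline on 40–45 mL of agar per 9 cm dish, unsealed, dark and at 37 °C. Support for that volume is slim, so I will run both other setups beside it. I will score perimeter bodies separately at two, four and six weeks, expecting abundant spores only late, as viability fades. Hits must outperform the unsuppressed deletion at matching depth, closure, age and position.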